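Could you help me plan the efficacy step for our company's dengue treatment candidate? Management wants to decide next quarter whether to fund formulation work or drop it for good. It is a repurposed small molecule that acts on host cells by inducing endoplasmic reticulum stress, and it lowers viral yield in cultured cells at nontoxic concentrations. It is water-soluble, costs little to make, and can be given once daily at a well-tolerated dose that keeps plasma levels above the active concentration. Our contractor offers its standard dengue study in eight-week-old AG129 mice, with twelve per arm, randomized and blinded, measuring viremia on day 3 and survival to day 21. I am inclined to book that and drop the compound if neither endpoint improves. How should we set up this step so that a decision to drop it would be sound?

Before booking, we should ask whether this study could fail even if the compound works. Underdosing seems unlikely, since a tolerated daily dose holds plasma levels above the active concentration. Solubility is no obstacle, and the culture effect occurs without toxicity. Twelve per arm, randomized and blinded, is reasonable for finding a substantial benefit.

The mouse itself is harder to dismiss. AG129 animals lack receptors for both type I and type II interferon, which is why dengue grows in them. That matters little for a drug that hits a viral enzyme, but ours acts on the host, and endoplasmic reticulum stress can amplify interferon responses. If that is how it lowers yield, both endpoints could stay flat in these mice even though it might help patients.

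We don't know that it works that way. The stress could instead impair viral translation or assembly directly, and AG129 would then be a fair test. Nothing we have been told about the culture results separates these possibilities. Switching to ordinary mice wouldn't help, because they barely support dengue, and adding more AG129 mice cannot restore a missing pathway.

Fortunately, we can test the dependence cheaply compared with the cost of wrongly dropping the compound for good. So let's first compare its effect on viral yield in matched cells with and without interferon signaling, ideally wild-type and AG129-derived mouse cells, measuring viability alongside. Each should be judged against its own vehicle control.

If activity persists in the deficient cells, we book the standard study and accept a clear failure on both endpoints as grounds to drop it. If activity weakens markedly or disappears, an AG129 negative cannot justify that, and we base the funding decision on interferon-competent primary human cells at achievable exposures.

I think retained activity is somewhat more likely, but I am far from sure. I am confident that we need this answer before treating a negative as final.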